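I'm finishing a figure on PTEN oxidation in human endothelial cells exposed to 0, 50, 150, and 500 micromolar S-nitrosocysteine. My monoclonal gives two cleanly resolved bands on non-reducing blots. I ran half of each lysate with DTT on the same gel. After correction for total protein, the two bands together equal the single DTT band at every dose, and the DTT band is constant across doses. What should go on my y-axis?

Use the conventional percentage, **100 × oxidized/(oxidized + reduced)**.

With S-nitrosocysteine, the concern would be that some oxidized PTEN escapes the antibody. You would recognize that as a band sum that sinks with dose and rebounds with DTT, and you would then quantify loss of the reduced band. Your sums already equal the DTT signal throughout, so your antibody is accounting for the oxidized protein. The constant DTT band also argues against PTEN being lost during treatment.

Take an unsaturated image and measure both bands in each lane without DTT, subtracting nearby background. Divide the faster band by the pair's total and multiply by 100. No further loading correction is needed. Do this separately for each biological replicate, including the zero dose, and plot the individual values with their mean.

Show the DTT comparison alongside, because it justifies the calculation for this antibody and oxidant. In the legend, define oxidation as the mobility-shifted fraction, since modifications that affect neither migration nor antibody binding go uncounted.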